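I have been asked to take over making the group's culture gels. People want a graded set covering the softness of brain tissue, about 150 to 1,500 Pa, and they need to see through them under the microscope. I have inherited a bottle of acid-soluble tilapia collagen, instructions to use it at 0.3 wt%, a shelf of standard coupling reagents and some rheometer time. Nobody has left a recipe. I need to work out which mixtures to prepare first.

I can set the acidic collagen directly with EDC and NHS, and my biggest decision is their proportion. Habit would have me use 0.5 or 1 mole of NHS per mole of EDC, but then stiffness stops tracking the dose in an orderly way. I will use 0.1 everywhere. Dropping NHS entirely would leave me stuck at about a third of my top target.

I also should not double upward from a few millimolar, since even 10 mM EDC is too little for a stable gel. My series will be 22, 37, 53, 77 and 100 mM final EDC, each with a tenth as much NHS. That should run from about 150 to 1,500 Pa. Beyond it the response flattens, so there is no peak to hunt for.

At the bench, I will do the following.

1. I will keep the collagen in dilute HCl at pH 3 and make up the crosslinkers in water with NaCl, using equal salt in all gels. Neutralizing buffer stays out because it promotes cloudy fibrils.
2. I will chill both solutions on ice, combine them and shake about 20 times.
3. I will spin the tube for one minute at 1,000 rpm and 4 °C, put it back on ice, and promptly pour 2 mL per 35 mm dish.
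4. After a night at 25 °C, the gels will get six PBS washes of 40 minutes each.
5. I will measure calibration gels containing 22, 50 and 100 mM EDC after 24 hours, using parallel plates at 37 °C, and interpolate between adjacent points.

I am looking for transparent gels about 1.5 mm thick, with storage modulus above loss modulus throughout a frequency sweep. The starting doses come from only one laboratory, so my calibration takes priority. Anyone seeding stem cells on top should add an adhesive coating such as vitronectin.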